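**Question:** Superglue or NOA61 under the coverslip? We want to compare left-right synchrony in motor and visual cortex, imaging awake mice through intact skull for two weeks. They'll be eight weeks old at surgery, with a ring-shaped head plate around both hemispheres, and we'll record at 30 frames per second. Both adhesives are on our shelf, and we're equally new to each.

**Best answer:** People tend to fret about skull thickness, but at eight weeks the bone is thin enough for widefield work.

What separates your options is whether you get to inspect the work before it becomes final. A transparent filler that solidifies of its own accord can keep trapped air forever, and may develop more blemishes as it dries.

Superglue is that kind of filler. A blind spot over just one visual area would pull down the correlation for the pair, and motor cortex could appear better synchronized for purely optical reasons.

Choose NOA61, since it gives you until UV exposure to remove defects. Once the plate glue has dried for ten minutes, place a drop centrally on untreated skull, add the glass, and fill inward from the gaps. Clear the bubbles under magnification, protect the eyes, and cure until solid. This advantage hasn't held in every lab, so divide obscured area by window area on day zero and weekly, and confirm that both regions are visible on both sides.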